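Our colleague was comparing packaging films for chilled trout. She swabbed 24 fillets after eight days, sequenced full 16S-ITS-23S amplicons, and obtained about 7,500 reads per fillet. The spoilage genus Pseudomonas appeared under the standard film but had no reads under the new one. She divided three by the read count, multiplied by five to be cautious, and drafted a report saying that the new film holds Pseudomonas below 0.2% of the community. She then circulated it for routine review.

The 0.2% claim should be withdrawn until a second assay supports it. Three divided by the read count covers only the chance of missing a well-recovered organism. Allowing for relative recovery, r, gives approximately 3/(N × r). Her factor of five thus assumes that r is at least 0.2, which nobody measured. With long amplicons it can be so small that a genus accounting for a tenth or more of the bacteria leaves no reads.

Detection under the standard film does not close the gap. The films might favour different Pseudomonas strains, and the workflow might recover only some of them.

The essential addition is to assay the existing extracts with other primers. Genus-specific qPCR paired with total bacterial qPCR would do, as would short-read 16S sequencing. Either needs known positives and extraction blanks. A result well above the blanks overturns that fillet's zero. A negative result supports a ceiling at the new assay's validated detection limit, stated relative to all 16S copies.

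Two supporting checks should accompany this. She should process a defined mixture, ideally of fish spoilage isolates, through the entire procedure and look for every member, recognising that success says nothing certain about other strains. She should also assign taxonomy to the reads before length selection and denoising, and inspect unclassified variants and close relatives. A fruitless search would not rule out failure to amplify.

These checks matter because severe dropout is not seen in every laboratory, and her kit may prove sound.

If no more work is possible, the report should read: "No Pseudomonas was detected under the new film at about 7,500 reads per fillet. Because abundant genera can escape this method, the result does not demonstrate suppression." The count of positive fillets should be given as a lower bound. Any claim that the new film simplifies the flora or enriches other genera needs similar caution, since losing one genus from the data produces both appearances.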